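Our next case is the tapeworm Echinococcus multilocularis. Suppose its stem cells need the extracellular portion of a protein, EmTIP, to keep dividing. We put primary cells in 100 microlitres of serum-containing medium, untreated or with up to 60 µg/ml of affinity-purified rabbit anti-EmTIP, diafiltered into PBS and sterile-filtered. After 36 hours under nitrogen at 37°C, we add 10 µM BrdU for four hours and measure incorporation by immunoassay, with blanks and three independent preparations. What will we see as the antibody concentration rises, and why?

Let's start by counting molecules. At 60 µg/ml, IgG is about 400 nM, so our well holds roughly 2 × 10^13 antibodies. Could the target soak them up? Even if we generously allow 100,000 cells with a million EmTIP molecules each, we have a roughly 200-fold excess. Secreted EmTIP would have to approach micrograms per well to exhaust that, which is unlikely. IgG is stable over 40 hours, and our top dose comfortably exceeds typical nanomolar binding constants.

Now we check the timing. Binding takes minutes to hours, leaving most of the 36 hours for cells already copying DNA to finish and for fewer to start. The four-hour BrdU pulse should therefore register the block. Nitrogen suits these oxygen-sensitive cells, so our untreated wells should keep cycling.

Could the preparation inhibit nonspecifically? We are adding at most 6 µg of IgG to roughly several hundred micrograms of serum protein. Affinity purification removes most other rabbit proteins, and diafiltration removes small residues such as azide or elution buffer. We would need substantial carryover or an unusual sensitivity to IgG to explain a large drop, and neither is likely. Matched nonimmune rabbit IgG in the same PBS volume would confirm that, but it doesn't alter our prediction.

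So we expect blank-corrected BrdU incorporation to fall as antibody rises, because blocking extracellular EmTIP leaves fewer stem cells, the only dividing cells here, entering S phase. Inhibition should be strongest at the top doses, possibly levelling off above the blank as accessible sites saturate.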